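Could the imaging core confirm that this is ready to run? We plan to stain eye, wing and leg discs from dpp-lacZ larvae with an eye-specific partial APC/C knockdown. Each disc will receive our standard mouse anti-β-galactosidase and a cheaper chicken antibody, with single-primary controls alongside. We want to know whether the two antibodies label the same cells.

Cross-talk between channels would be the usual concern, and your single-primary controls cover it.

The genotype did catch our attention, because a reporting construct can change a compromised host. One bacterial heme sensor can even make a heme-rich mutant poorer in heme than its wild type. In your flies, dpp-lacZ may turn a poorly advancing eye furrow into a missing one, despite being harmless in controls.

That produces a false conclusion when someone attributes the disc's condition to the knockdown alone. You are comparing two antibodies against the same protein in the same fixed cells. Whatever the reporter did during development, both encounter the identical result, and they should agree whether or not a furrow formed.

Please go ahead with these larvae. No additional crosses are needed, so just image the channels sequentially and score their overlap within each disc.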